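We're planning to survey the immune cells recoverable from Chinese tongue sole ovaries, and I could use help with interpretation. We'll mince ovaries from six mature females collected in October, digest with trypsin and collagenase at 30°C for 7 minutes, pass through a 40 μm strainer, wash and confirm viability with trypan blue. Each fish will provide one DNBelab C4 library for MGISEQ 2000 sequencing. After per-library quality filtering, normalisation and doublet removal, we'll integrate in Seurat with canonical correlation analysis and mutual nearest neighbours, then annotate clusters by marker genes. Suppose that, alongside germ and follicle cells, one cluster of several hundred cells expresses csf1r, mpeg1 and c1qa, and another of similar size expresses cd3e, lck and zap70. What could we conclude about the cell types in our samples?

Since each fish supplies its own library, it is worth asking whether technical differences could survive integration and masquerade as cell types. Differences in depth, ambient RNA or dissociation stress can certainly split a population or shift cluster boundaries. To explain your result, however, they would have to generate two separate, coherent lineage programmes, each across several hundred cells. That is very unlikely. The genes csf1r, mpeg1 and c1qa belong together in macrophages, while cd3e, lck and zap70 encode connected parts of T cell receptor signalling. Ambient RNA would tend to spread these transcripts thinly across clusters. Viewing uncorrected expression by fish will show how widely each population is shared, but even a cluster dominated by one female would probably retain its identity.

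Recovery is also selective. A seven-minute digest may favour loosely held cells, the strainer excludes large oocytes, and unperfused ovaries contribute some blood. These effects could substantially change proportions, and some leukocytes may have been circulating. They would not create either marker combination, though, and your question concerns the cells recoverable from the tissue. Likewise, trypsin can clip surface proteins, but that does not undermine identification from transcripts.

You could reasonably conclude that your ovarian samples contain macrophages, or more broadly monocyte/macrophage lineage cells, and T cells, alongside the germ and follicle cells. Both marker sets are well conserved in teleosts, and several hundred cells per cluster is ample for annotation at that level. The T cell cluster could include some NK-like cells, and T cell receptor constant genes, cd4 and cd8a would help if you want finer subdivisions. I would report the two populations as recovered from mature October ovaries, without treating their similar cluster sizes as equal abundance in the tissue or as evidence of residence or function.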